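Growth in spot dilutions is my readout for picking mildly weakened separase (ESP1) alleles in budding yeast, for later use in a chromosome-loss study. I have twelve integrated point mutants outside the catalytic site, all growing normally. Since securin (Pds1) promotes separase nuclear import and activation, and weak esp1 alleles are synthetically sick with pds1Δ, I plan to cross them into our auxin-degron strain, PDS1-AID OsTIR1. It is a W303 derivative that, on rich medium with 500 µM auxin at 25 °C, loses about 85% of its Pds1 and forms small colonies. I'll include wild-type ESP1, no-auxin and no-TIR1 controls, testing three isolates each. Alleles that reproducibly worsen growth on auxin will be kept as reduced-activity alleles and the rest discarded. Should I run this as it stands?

Your controls cover auxin toxicity and the tag, and three isolates should expose stray modifiers from the cross. Small colonies also leave some room to see worse growth. What I'm less sure of is the direction in which a weak allele should move.

Pds1 helps separase fold and reach the nucleus, but it also holds it inactive until anaphase. In the deletion, that help is entirely absent, so it makes sense that weak esp1 alleles become sicker. Your degron cells still make Pds1, though, and retain about 15%. Separase might get the help it needs from that pool, or from Pds1 that binds before being degraded, and then be left without enough inhibitor.

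So why are the colonies small? If they lack active nuclear separase, a weak allele will make them worse, as you expect. If separase is acting too early, a mildly weakened allele could make them grow better. Neither the deletion phenotype nor the 85% figure tells us which applies, and none of your controls has separase of known reduced activity.

That matters because of the discard rule. In the second case, you'd throw out the very alleles you want, and might keep ones that bind the remaining Pds1 poorly and escape inhibition, which is plausible for mutations outside the catalytic site. Those could go on to lose chromosomes for the opposite reason to the one you'd assumed.

I'd do the crosses, but change the selection. Include a known weak allele, such as esp1-1 at your permissive 25 °C, to see which way reduced activity moves growth on these plates. Then keep both reproducible suppressors and enhancers, taking forward those that match the reference as your reduced-activity candidates.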